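Can a test be unfair when everyone takes the same one? The yeast Candida albicans damages human cells by growing filaments. In a serum-free medium chosen for the human cells, most vaginal isolates barely form filaments and seem harmless, while the unusually filamentous reference strain performs well. Common conditions can hide an ability in every candidate that needs something more, even as the control works.

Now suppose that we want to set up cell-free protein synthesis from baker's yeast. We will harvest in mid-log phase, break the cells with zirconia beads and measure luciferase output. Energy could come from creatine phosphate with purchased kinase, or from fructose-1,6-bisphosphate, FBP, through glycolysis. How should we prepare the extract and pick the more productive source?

Think of the extract as the medium. Creatine phosphate is our undemanding reference strain, because we supply its enzyme. FBP resembles the clinical isolates, relying on its surroundings. If we desalt by habit, we probably remove small molecules that glycolysis needs, and may blame the fuel.

In another yeast, Pichia, skipping desalting can turn FBP from the loser into a roughly twofold winner. That evidence is thin, and for baker's yeast a reversal is only a suspicion. So make the extract without gel filtration or dialysis, desalt a portion, and try both sources in each, starting at 20 mM with 35% extract. That should show whether the ranking depends on processing. Don't replace the crude portion with supplements: in Pichia, NAD and phosphate apparently fail to make up the loss, and NAD can depress crude yields.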